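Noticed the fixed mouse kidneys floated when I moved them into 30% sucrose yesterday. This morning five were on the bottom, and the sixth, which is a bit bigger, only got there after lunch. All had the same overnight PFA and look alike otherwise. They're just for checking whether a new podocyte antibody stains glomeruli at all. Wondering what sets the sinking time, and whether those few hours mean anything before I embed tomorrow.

Those few hours don't matter, so embed all six tomorrow as planned. Fixed kidney floats because it is less dense than 30% sucrose, and sinks as sucrose diffuses in and replaces water. That time rises roughly with the square of thickness, so a kidney 20% thicker takes about 44% longer. Attached fat can slow sinking too.

Leave them in sucrose at 4°C tonight. Tomorrow, blot off the excess so the OCT grips, halve them lengthwise and freeze cut face down. Sections of 8 to 10 µm will give you plenty of cortical glomeruli. Include a no-primary slide, since fixed kidney tubules autofluoresce strongly, especially in green.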